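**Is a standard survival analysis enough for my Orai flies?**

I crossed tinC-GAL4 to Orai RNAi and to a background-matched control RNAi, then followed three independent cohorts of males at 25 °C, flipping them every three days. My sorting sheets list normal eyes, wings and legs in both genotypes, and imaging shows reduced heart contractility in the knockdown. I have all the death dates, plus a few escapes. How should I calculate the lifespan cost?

Plot Kaplan–Meier curves from the data you have, censoring escapes, and subtract the knockdown median from the control median within each cohort. Report the deficit with its uncertainty, and use a log-rank test stratified by cohort.

Extra preparation is needed when a driver such as 4xhand-GAL4 also damages wings, probably through the wing hearts, and exaggerates early mortality. In that case you would clip every genotype at eclosion. You used tinC-GAL4, which spares the wings, and your sheets confirm that they were normal. Your intact flies are suitable, so go ahead.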